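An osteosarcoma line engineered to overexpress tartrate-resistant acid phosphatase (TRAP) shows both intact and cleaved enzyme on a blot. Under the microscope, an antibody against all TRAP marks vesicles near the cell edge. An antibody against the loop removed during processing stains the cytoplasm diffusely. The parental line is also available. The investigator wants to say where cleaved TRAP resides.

Stain cells lacking cleaved TRAP before naming the form in the vesicles.

1. Which cells qualify? The parental line does if a reducing blot shows precursor without cleaved enzyme. Stain and image both lines identically with both antibodies.

2. Why are the original images insufficient? Conformation or binding partners may conceal the loop in fixed cells, making precursor look cleaved.

3. What if the control also has total-positive, loop-negative vesicles? Leave the isoform unassigned. Report TRAP without an accessible loop, which could be cleaved enzyme, concealed precursor, or a mixture.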